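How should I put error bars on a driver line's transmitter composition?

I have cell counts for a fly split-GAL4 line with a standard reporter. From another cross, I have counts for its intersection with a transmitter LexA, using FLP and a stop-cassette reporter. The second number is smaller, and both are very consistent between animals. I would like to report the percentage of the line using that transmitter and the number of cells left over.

Neither quantity is justified yet, however consistent your counts. Intersections can label many cells outside the counted parent, so a smaller population need not be a subset. How often this happens is unclear. Check by summing all three major transmitter intersections under matched conditions. Exceeding the parent suggests overlap or outside cells, although matching it does not prove nesting.

For a percentage, use GABA staining or in situ hybridisation in parent flies. Divide double-positive cells by all reporter-positive cells per animal, and take error bars across animals. Meanwhile, report each genotype's count, spread and sample size separately.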